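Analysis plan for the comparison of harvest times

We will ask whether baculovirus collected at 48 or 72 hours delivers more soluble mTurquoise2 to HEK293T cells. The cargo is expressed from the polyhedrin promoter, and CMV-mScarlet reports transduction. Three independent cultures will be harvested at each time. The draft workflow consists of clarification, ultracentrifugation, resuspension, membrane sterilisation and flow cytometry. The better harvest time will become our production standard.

The membrane step comes after concentration, and the cargo is untethered. That combination can greatly weaken protein delivery with little effect on titre, so handling damage could obscure any effect of harvest time. We will therefore filter only the dilute, clarified supernatant, using 0.45 µm PVDF, and complete the preparation aseptically. Batches that fail a contamination culture will be remade.

Titre per mL will be calculated as 0.1N/V, where N is the cell number and V is the stock volume in mL yielding 10% mScarlet-positive cells at 24 hours.

The primary outcome will be background-subtracted median cellular mTurquoise2 fluorescence at six hours, compared at one shared, non-saturating number of transducing units per cell. Each culture counts as one replicate. Reporter expression will serve to verify matched dosing.

Any stock filtered after concentration will be excluded, because the evidence supports no general correction factor. Additional handling will be allowed only after treated and untreated portions of one stock show comparable cargo delivery.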